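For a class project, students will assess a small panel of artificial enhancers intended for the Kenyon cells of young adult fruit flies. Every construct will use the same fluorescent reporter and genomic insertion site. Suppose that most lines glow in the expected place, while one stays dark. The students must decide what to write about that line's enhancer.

Why not follow custom and call it inactive? That assumes normal Kenyon cells, yet dark lines can also lack their marker, Dachshund, while matched lines work.

What could account for both signals being absent? The cells might be missing or changed, or they might be present with an inactive enhancer and faint or failed marker staining. The two blanks favour neither account.

What should the students do? They should co-stain for Dachshund beside controls, checking that other neurons label. If the Kenyon cells look normal, they should write "inactive". If that region alone lacks both signals, they should write "inconclusive" and try another transformant.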